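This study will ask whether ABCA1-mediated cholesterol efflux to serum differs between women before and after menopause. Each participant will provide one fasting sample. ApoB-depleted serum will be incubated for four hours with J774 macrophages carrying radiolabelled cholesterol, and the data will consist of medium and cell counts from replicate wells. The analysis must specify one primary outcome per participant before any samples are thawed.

The primary outcome will be efflux with cAMP minus efflux without it, in percentage points. The total from stimulated cells includes everything that would have left unstimulated cells, so it cannot support a claim about ABCA1 alone. With C57BL/6 mouse serum, cAMP is known to contribute two points or less, at most about a fifth of the total. The human increment may differ, and we will use the value measured here.

Serum will receive 0.4 volumes of 20% PEG 8000 in 200 mM glycine, pH 7.4, to precipitate apoB lipoproteins. Supernatant will be applied at 2.8%, corresponding to 2% serum. Labelled cells will spend 16-18 hours with or without 0.3 mM cpt-cAMP, and every sample will be assayed for four hours in at least triplicate under each condition.

All plates will carry serum-free blanks and lipid-free apoA-I under both conditions. A severalfold rise in apoA-I efflux will confirm induction, even where serum increments approach zero. A minimal rise will prompt troubleshooting of the cells or induction and a repeat of the plate.

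For each well, efflux will equal 100 × medium counts / (medium + cell counts). Condition means will be corrected with their respective blanks before the difference is taken. Its standard error will be the square root of the sum of four s²/n terms, one each for treated serum wells, untreated serum wells and the two blanks, with s denoting standard deviation and n the number of wells. Negative increments will be retained.

Pilot variation will set the numbers of wells and participants needed to resolve a fraction of a point. Each woman will count as one replicate. We will tabulate both totals and base the ABCA1 conclusion on the between-group difference in mean increment, whether or not the totals differ.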